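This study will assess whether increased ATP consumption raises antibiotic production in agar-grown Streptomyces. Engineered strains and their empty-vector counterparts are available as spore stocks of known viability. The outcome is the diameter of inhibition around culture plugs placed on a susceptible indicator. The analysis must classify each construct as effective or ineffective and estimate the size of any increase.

The primary contrast will use 10³ viable spores per plate, sampled after 72 hours at 28 °C on 20 mL of R2YE lacking added phosphate. Confluent lawns risk false negatives because density itself can induce the control, probably through nutrient exhaustion.

Because the supporting evidence is slight and laboratories disagree, control activity will also be examined at 10⁴ and 10⁵ spores and at 48 and 96 hours. Densities will not be pooled. The primary condition will be revised if growth is erratic or control zones are large, and the final choice will be confirmed independently. An advantage that disappears at 10⁵ as control zones widen will be considered consistent with masking.

Fold change will be estimated as 10^(Δd/b), where Δd is the difference in diameter and b is the slope of diameter against log₁₀ extract concentration. This assumes similar active compounds. Dry biomass from cellophane cultures will accompany each estimate. A construct will be called ineffective only after mycelium and agar extracts have been compared on one LC-MS instrument.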